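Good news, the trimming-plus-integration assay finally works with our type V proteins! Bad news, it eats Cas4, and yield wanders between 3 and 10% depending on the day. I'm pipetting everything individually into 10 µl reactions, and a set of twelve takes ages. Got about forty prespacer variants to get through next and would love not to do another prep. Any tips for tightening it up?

I'd switch to master mixes and a multichannel, since sub-microlitre pipetting probably causes much of that wander. Make separate mixes for Cas4, Cas1 plus Cas2, and target, with 10% extra, and add at least 2 µl of each. Keep your current order and timing, and test any all-in-one mix side by side first. With separately purified type V-A proteins, Cas1 can block trimming, so Cas4 may need a timed head start alone with the prespacer.

To stretch the Cas4, try a twofold dilution series with your usual and a doubled incubation, then use the lowest amount that holds the yield, which may still be micromolar. Low-bind tubes and 0.1 mg/ml BSA limit adsorption, and 5 µl reactions halve consumption if you have enough signal and use a heated lid. If trimming is a separate step, running it in a smaller volume saves more.

Cas4's iron-sulfur cluster can suffer from air and repeated thawing, so snap-freeze single-use aliquots and add fresh DTT on the day. If same-day replicates agree but days still differ, suspect this handling first.

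Anneal the forty variants in a plate at one concentration, and run each replicate on a different day, normalising to a reference prespacer on every gel. Choose a time point before the plateau so differences show. Budget for about 150 reactions including controls, and if the stock won't cover that, screen everything once and repeat only the interesting variants.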